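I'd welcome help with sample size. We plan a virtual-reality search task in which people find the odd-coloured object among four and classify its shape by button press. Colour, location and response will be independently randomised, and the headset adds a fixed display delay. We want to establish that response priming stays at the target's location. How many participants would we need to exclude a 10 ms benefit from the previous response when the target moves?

Headset latency is what most people would query, but a fixed delay cancels out of your reaction-time differences. My concern is that you are powering a test at one interval to support a statement about every interval. When an influence outlasts the interval tested, a larger sample can simply make you more confident of an incomplete answer.

On ordinary screens, priming from the previous response can vanish when the target moves, although responses two or more trials old still help at new locations. This is neither well replicated nor understood, so treat it as a possibility in a headset. You could nevertheless pass your equivalence test and be wrong that priming stays put.

Size the experiment for a test across several lags. Run a pilot with unbroken blocks, code eight lags before exclusions, and fit them together. Use its variability within and between people to simulate two different-location estimates, one for lag one and one averaged over a preregistered older window. Choose participant and trial numbers so that both intervals would usually exclude 10 ms if transfer were truly absent, and check your power for their difference.

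Also simulate priming that transfers fully, not at all, and progressively less with distance. Fit all three models to each simulated dataset, and add trials until AIC usually recovers the right one, allowing some extra blocks for held-out prediction.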